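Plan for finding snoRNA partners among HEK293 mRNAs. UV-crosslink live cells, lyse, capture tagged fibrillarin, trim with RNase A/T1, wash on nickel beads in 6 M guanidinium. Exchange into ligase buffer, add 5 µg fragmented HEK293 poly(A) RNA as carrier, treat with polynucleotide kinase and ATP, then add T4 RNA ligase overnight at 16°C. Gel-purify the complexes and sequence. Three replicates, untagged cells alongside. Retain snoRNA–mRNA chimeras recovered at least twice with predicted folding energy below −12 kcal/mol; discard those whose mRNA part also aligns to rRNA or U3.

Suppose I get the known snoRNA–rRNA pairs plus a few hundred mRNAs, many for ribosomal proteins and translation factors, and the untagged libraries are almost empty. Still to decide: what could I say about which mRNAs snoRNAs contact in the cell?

Let's follow the mRNA half of a chimera. A real partner starts paired with a snoRNA in the cell, then has to survive lysis, trimming and guanidinium, which leave only a small amount on the beads. That wash also removes most free cellular mRNA, so up to this point you have good protection against chance capture.

You then add human mRNA back. Five micrograms of fragments around 100 nucleotides long is roughly 150 pmol, against probably a picomole or less of crosslinked snoRNA and far less real mRNA partner. Kinase and ATP give those fragments ligatable 5′ phosphates, and they have all night at 16°C to anneal to exposed snoRNA sequences and be joined. A tethered partner has a proximity advantage, but only a tiny fraction of the carrier needs to react to rival it. Once joined, carrier is covalently attached to the fibrillarin complex, travels with it through the gel, and yields reads indistinguishable from cellular mRNA.

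Your checks do not separate the two sources. Untagged samples have almost no snoRNA on the beads, so their carrier is washed away or left behind at the gel. The same carrier produces similar hits in each replicate, and the energy filter favours fragments that annealed in the tube. Known rRNA pairs show that real duplexes can be recovered, but they do not validate the mRNAs. Ribosomal protein and translation factor transcripts are just what an abundant poly(A) background would supply.

You therefore could not say which mRNAs snoRNAs contact in the cell from these data. Many of the hits probably come from carrier, and abundance correction cannot identify the real ones. Repeat without RNA carrier, and run a parallel ligation with distinguishable nonhuman RNA to measure joining in the tube. Pairs that persist without carrier and exceed abundance-based expectations would be candidates for validation in cells.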